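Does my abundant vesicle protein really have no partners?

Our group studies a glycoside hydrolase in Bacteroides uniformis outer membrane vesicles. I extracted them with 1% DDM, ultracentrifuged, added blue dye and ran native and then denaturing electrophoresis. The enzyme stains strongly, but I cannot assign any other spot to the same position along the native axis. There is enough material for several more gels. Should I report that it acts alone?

Accepted answer: Not yet. If most proteins form horizontal streaks, your gel could miss even a plentiful complex. Vesicles carry a lot of lipid, which is thought to interfere with native separation. Once dissolved, it is unlikely to be removed by spinning harder or desalting.

Try dilution and ultrafiltration in the cold. Take 300 µl of undyed extract to 3 ml with native sample buffer containing 0.5% DDM. Concentrate it to 300 µl over regenerated cellulose rated at 100 kDa, which retains complexes while letting much of the detergent through. Put half through another round with 0.1% DDM. Determine the protein concentrations afresh, and add G-250 at the last moment at a dye-to-detergent ratio of about 1:4.

Compare both with the same amount of original extract, since neither the lipid explanation nor the generality of the fix is established. Prefer one round if it already produces discrete spots stacked vertically. Confirm that the hydrolase stayed above the membrane, and be wary of new, smaller complexes. If streaks remain, fractionate on a detergent-containing glycerol gradient and run the enzyme-rich fractions.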